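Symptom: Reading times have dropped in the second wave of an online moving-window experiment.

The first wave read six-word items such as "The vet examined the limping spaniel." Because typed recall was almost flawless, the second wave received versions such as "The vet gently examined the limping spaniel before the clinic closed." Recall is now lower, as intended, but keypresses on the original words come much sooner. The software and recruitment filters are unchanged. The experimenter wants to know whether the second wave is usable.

Most people first tighten the exclusion criteria, assuming that faster reading with poorer recall means careless participants. Hold off, because you may discard good data. Extending sentences can take about a quarter off the time spent on unchanged words, including words that come before the additions. A harder memory task does not guarantee slower reading.

Work through these steps.

1. Stop using wave one as the baseline for anything else introduced in wave two. Any conditions you compare need equal total sentence length, whichever region you analyze. This is the essential repair.
2. Estimate the shift on shared words with log(RT) ~ length * trial + (1 | participant) + (1 | item), plus supported random slopes. Standardize trial, and code short as −0.5 and long as +0.5. Convert the length coefficient b to a percentage with 100 × (exp(b) − 1). Do not residualize within participants, which would remove the difference between waves.
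3. Refit without "spaniel," which used to end the sentence, and "examined," which now follows an insertion, and do likewise for all items. A surviving difference cannot be put down to those positions.
4. Check engagement with a logistic mixed model of recall over trials. Speeding up with improving recall suggests learning, whereas speeding up with worsening recall suggests disengagement.
5. Confirm that trial counts, fillers and probe mixes match. Words that are never probed accelerate most, although such effects are much smaller than the length effect.
6. To establish the cause, assign length at random in a fresh sample, ideally varying it within participants too. Include a display that conceals length to test the unproven idea that readers see a longer mask and allow less time per word.

Treat the expected size as provisional. It comes from nonrandomized evidence in one language and is not established for mixed-length lists, displays without length cues, eye-tracking, verbatim recall of whole sentences or additions that complicate parsing.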